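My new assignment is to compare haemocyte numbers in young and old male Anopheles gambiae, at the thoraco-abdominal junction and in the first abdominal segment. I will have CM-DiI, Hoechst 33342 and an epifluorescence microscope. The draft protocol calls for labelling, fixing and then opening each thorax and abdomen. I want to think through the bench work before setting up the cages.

I should count these males through the dorsal cuticle before opening them. In females, dissection can leave fewer identifiable haemocytes in segment one and make thoracic cells harder to find. Torn flight muscle can take up CM-DiI, and its signal presumably hides the cells around it. Males may suffer the same loss, and the cells left in view would make an undercount look respectable.

First comes labelling. The female recipe uses 0.15–0.20 µl, injected through the thoracic anepisternal cleft, so I will check that my smaller males tolerate that volume. The mixture is made in PBS with 0.75 mM Hoechst 33342. The CM-DiI should likely be at 75 µM, diluted from a stock of about 1 mM.

Next I keep the injected males alive for 20 minutes at 27°C, anaesthetise them on ice and inject 16% formaldehyde. I cut off the head, legs and wings, and leave the rest closed.

Then I lay each male dorsal side up and examine both sites at 200–400×. A cell goes into my tally only if it shows both labels and measures 9–18 µm. Some cells might stay out of sight beneath the cuticle. I will inspect visibility in young and old males separately, looking at pigmentation and autofluorescence, before attributing any difference to age.

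If this turns out to be slow, I can test the draft protocol. I will count about 15 males intact, including both ages, then dissect and recount each one while looking for freshly stained muscle. If the numbers hold, dissection is acceptable for both ages. If they fall, I keep the bodies closed. For now, I am rewriting the protocol so that both counts are finished before any thorax or abdomen is cut.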